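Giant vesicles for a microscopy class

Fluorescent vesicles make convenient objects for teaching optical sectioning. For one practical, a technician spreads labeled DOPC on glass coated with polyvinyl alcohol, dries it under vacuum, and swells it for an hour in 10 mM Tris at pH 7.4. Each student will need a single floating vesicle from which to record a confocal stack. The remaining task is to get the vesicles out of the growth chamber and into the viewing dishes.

Tap the growth chamber gently to release the vesicles. This ordinary harvest is appropriate because the swelling solution is 10 mM Tris, a low-salt buffer in which DOPC grows as separate, closed spheres.

Tapping causes trouble when the buffer contains around 150 mM NaCl. Vesicles then develop as crowded hemispheres attached to the polymer and come loose in packed groups. Such preparations need a sparse lipid coat and careful pipetting just above the surface. The class buffer has no added NaCl, so the technician has no reason to remake the film or change the harvest.

Prepare the viewing dishes with 3 mg/ml beta-casein for five minutes, since vesicles can burst on bare glass. Transfer the released suspension with a cut tip, and avoid sonication, which reduces vesicle size and introduces tubules. Before the students arrive, examine one dish under fluorescence. Suitable specimens appear as individual rings, roughly 10–100 µm across, with nothing visible inside them or stuck to their edges.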